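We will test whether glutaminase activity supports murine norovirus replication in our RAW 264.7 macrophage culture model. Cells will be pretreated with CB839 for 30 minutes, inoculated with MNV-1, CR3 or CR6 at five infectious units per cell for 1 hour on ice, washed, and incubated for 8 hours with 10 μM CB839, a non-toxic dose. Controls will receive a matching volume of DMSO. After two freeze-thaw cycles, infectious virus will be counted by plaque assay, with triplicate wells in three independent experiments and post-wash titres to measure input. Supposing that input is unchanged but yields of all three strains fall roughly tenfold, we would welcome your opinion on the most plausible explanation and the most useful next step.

Your DMSO, chilling, washes and freeze-thaws are shared between arms, and equal input argues against altered attachment or cell loss during washing. The one thing that travels only with the treated samples is CB839, which could inhibit plaque formation in the indicator cells. However, countable plaques will probably require dilutions of roughly ten thousandfold or more, leaving about 1 nM or less before the overlay dilutes it further. That is very unlikely to remove nine plaques in ten.

The drug could also do something besides inhibit glutaminase, since 10 μM is well above its nanomolar potency. But CB839 is fairly selective, the dose is non-toxic, and slower cell growth over eight hours could explain less than roughly twofold. An off-target effect is worth testing, though it is the less likely explanation.

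RAW 264.7 cells are transformed and may rely on glutamine breakdown more than primary macrophages do. That would matter if you extended the claim to infection in animals, but your question concerns this culture model, so it doesn't undermine the result.

The most plausible explanation is that host glutaminase activity supports a step after attachment that all three strains share, probably by supplying glutamate for TCA-cycle replenishment and for aspartate and nucleotide synthesis. The most useful next step is a rescue experiment, adding cell-permeable glutamate or dimethyl α-ketoglutarate with and without CB839. Restored yield would tie the effect to the pathway downstream of glutaminase. I would run a CB839 dose series alongside it, checking that yield falls with the cellular glutamate-to-glutamine ratio, and measure viral RNA to see whether the block comes by the stage of genome replication or afterwards.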